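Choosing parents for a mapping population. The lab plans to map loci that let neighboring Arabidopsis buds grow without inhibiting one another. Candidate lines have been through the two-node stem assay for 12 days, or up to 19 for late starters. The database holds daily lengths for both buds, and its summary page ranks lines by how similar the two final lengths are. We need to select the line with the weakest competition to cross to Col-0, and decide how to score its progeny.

Do not choose from the summary ranking. A line whose dominant branch quits early, letting the inhibited bud catch up, can top that list. Crossing it could mean spending a year mapping branch arrest.

1. Identify active buds from the daily increments. Use about 2.5 mm/day after confirming that it divides slow from rapid growth. Record each line's percentage of active explants and score only those, because dormant pairs also have similar lengths.
2. Draw each explant's trajectory, with bottom bud length on one axis, top bud length on the other and days linked in order. This step decides the choice. Classify it as simultaneous (diagonal), dominant (along an axis) or sequential (along an axis, then veering sharply toward the diagonal).
3. Count the classes for each line. Inspect lengths over time in sequential cases, since a second bud that starts only as the first fades is consistent with strong inhibition and then release.
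4. Compute the relative growth index, RGI = longer length / combined length, which spans 0.5 to 1. Final values are usable where there is no handover. Elsewhere, chart RGI by day, because catch-up can erase most of that span. Values from before the leader stops are supporting evidence only, as this is not a validated correction.
5. Tabulate the longest bud's days to activation and maximum rate separately. A late start does not establish strong competition, and extra assay days do not ensure a comparable stage.
6. Retest the shortlist beside one-node explants. These reveal whether delay or early arrest occurs with no competitor present.
7. Choose a parent whose low RGI comes from simultaneous growth, since that is the evidence for weak competition.
8. Measure the progeny daily too. Sequential growth is known in lines combining constitutive strigolactone signaling with other changes, but its frequency elsewhere is unknown, so new genetic combinations need their own check.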